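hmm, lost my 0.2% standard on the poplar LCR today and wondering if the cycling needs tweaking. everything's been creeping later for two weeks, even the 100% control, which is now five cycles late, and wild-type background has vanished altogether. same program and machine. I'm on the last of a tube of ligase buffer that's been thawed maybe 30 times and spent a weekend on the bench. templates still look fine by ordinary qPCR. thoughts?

I'd blame the buffer and leave the cycling alone. Its cofactor (NAD for Taq ligase) and DTT deteriorate with warmth and repeated thawing, and weaker ligation delays everything, so the background and lowest standard disappear first.

1. Compare old and fresh buffer using the same ligase, with the 100% control, 0.2% standard, wild type and water. Recovering those five cycles confirms it.
2. Include fresh buffer with fresh ligase, since tired enzyme is the next suspect.
3. If neither helps, make new probe dilutions from stock, and reorder if those fail too.

Freeze the new buffer in single-use aliquots, and expect the wild-type background to return as ligation recovers. Rerun low or negative samples from the past two weeks, as you could have missed real positives.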